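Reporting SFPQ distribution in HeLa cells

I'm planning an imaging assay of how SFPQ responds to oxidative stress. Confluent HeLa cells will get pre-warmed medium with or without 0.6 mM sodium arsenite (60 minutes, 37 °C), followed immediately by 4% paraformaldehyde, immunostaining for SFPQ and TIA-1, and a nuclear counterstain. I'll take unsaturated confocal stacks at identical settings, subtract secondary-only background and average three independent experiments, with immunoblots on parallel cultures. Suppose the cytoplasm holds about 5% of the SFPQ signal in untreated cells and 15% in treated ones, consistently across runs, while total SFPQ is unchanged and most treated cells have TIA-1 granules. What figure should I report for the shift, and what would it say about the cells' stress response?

I start by following a cell through the hour. Warm medium arrives with little temperature shock, arsenite attacks protein thiols, and eIF2α becomes phosphorylated. Translation stalls, and TIA-1 gathers into granules over tens of minutes. Nuclear transport can also be disturbed, so some SFPQ could plausibly accumulate outside the nucleus. Would the cell recover before I saw it? Recovery takes tens of minutes to hours after washout, whereas here fixative follows immediately and acts within minutes. The granules support the view that it was caught while still stressed.

Could the cell instead be dying and leaking nuclear protein? A tenth of the cells spilling all their SFPQ could produce this average, but an hour at this dose is usually survivable, and nuclear rupture on that scale is unlikely. It would also be obvious in the nuclear stain and per-cell values. I would exclude mitotic cells, which have no intact envelope.

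I also wonder whether the stressed cell's change of shape could blur the compartment boundary. That would have to misassign an extra tenth of the entire signal. With unsaturated confocal stacks, background subtraction and an independent nuclear mask, I would roughly expect a differential error of a percentage point or two. That could move the fold change, because the baseline is small, but would not erase the shift.

I would report that cytoplasmic SFPQ rose from about 5% to 15% of cellular signal, an increase of 10 percentage points or roughly threefold, with the spread across the three experiments. With total SFPQ unchanged, this indicates partial redistribution during an active stress granule response, while about 85% remains nuclear. It does not by itself show that SFPQ enters the granules, that export rose rather than import fell, or that the shift protects or harms the cells.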